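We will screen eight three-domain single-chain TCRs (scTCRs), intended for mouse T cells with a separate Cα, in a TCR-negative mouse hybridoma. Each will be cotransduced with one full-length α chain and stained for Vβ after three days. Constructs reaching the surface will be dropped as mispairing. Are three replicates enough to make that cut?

Review: The screen offers two molecules only each other, although both will have alternatives in use. Weak partners can pair extensively when nothing better is available, and replication only measures that bias more precisely. In T cells, β captures α while Cα competes for the scTCR. I suspect this hybridoma will condemn usable constructs, though the size of the error needs checking here.

Nearly any lone α rescues such a receptor, so reject only on mispairing that survives competition. Repeat the Vβ staining with a full-length β from another Vβ family added. Also silence each scTCR by a CDR3α point mutation, confirming that with Cα it reaches the surface but binds no multimer. Then supply its intact parental α alongside β and Cα. Restored binding demonstrates Vα replacement. Start with three replicates of these mixtures, and let their scatter decide whether you need more.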